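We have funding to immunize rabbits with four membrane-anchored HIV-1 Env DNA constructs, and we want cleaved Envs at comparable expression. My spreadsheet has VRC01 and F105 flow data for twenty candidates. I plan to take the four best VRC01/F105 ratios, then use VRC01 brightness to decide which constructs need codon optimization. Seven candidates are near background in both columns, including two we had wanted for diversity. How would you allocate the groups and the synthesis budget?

Hold both decisions until you have remeasured expression. VRC01 can barely stain a plentiful, cleaved Env whose CD4 binding site is shielded by glycan 197, even one it neutralizes. You could exclude good candidates or pay to fix expression that is already adequate.

Stain all twenty with 2G12 and PGT121, since isolates can lack either epitope, and base expression decisions on those results. Then titrate PGT151, PGT145 and non-neutralizing F105, b6 and 39F. Express each mock-subtracted signal as a fraction of the mock-subtracted expression signal, taking thresholds from cleaved and uncleaved controls with the same marker.

Shortlist everything with strong PGT151 and weak non-neutralizing binding, including any of the seven. Exclude strong non-neutralizing binders, and reserve expressed Envs that bind neither. Before assigning rabbits, check that matched cleavage-defective mutants expose non-neutralizing epitopes at constant expression, and that cleavage-independent immunoprecipitation of plasma membrane Env yields mainly gp120.

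Choose four confirmed Envs for diversity. How often the ratio misleads is unknown, and whether this selection improves antibody responses remains untested.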